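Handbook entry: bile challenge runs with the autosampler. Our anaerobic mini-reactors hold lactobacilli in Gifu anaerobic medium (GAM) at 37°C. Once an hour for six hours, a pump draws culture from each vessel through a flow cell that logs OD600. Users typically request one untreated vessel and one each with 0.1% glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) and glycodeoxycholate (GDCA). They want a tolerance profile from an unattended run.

A flow-cell reading describes the vessel only while the culture is fluid enough to deliver a representative sample. GAM holding 0.1% GDCA can turn solid little by little, and the instrument may go on logging numbers after proper sampling has stopped.

1. Charge the GDCA vessel at 0.05%. This is the essential change, because it allows sampling across all six hours.
2. Charge the GCA, TCA and TDCA vessels at 0.1%. Sharing a deoxycholate core with GDCA does not make TDCA unusable. Even a strain that forms precipitate on TDCA agar may read well in broth.
3. Rehearse the whole run with inoculated and sterile medium, tilting and pipetting each hour. Support for the solidification is slight and its mechanism is unknown, so each strain and medium batch needs checking. Gelling in sterile medium implicates the medium itself, while gelling only with cells suggests acidification or bile salt hydrolysis.
4. Reduce the concentration and rehearse again wherever flow slows. Reject data from thickening vessels, since the readings could be too high or too low. Blanks cannot correct them, and plate counts suffer from the same sampling fault.
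5. Subtract the matching blanks from valid readings, then compute 100 × treated OD600 / untreated OD600 for each hour. This expresses relative turbidity, so use colony counts to establish any cell death.
6. Add a run with each salt at about 1 mM if you want to compare toxicity. Otherwise, differences between compounds are mixed up with differences in dose.
7. Move to MRS agar if the project requires GDCA at 0.1% or above, because plates need no pumping. Test about 0.1–0.75%, incubate anaerobically for five days, and record the lowest concentration that prevents visible growth as the minimum inhibitory concentration.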